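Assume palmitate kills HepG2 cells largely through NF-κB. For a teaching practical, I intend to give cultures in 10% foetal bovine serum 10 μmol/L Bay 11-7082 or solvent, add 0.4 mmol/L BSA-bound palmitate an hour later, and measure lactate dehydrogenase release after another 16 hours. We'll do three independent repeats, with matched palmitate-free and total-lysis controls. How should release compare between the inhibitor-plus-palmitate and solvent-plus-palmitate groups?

Bay 11-7082 is a thiol-reactive electrophile, so serum and the albumin carrying the palmitate can consume it as well as bind it. That raises the possibility that NF-κB inhibition fades before 16 hours. However, the cells receive a standard working dose an hour before the extra albumin arrives, and the compound modifies its targets covalently. Recovery therefore depends largely on replacing those proteins. To erase the difference between groups, signalling would have to return early enough for death to catch up completely. Some late recovery is plausible, but it is more likely to make protection partial than to abolish it.

The same reactivity can deplete glutathione and damage other proteins, so the inhibitor could itself cause leakage. At 10 μmol/L in 10% serum, some toxicity is possible, particularly in sparse cultures. To reverse the comparison, it would have to kill about as many cells as are rescued from the main route of palmitate death. That is less likely in reasonably dense HepG2 cultures, and the palmitate-free inhibitor wells will reveal any substantial direct toxicity.

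The remaining ingredients mainly affect the baseline. Serum supplies some lactate dehydrogenase, while albumin and dilute solvent may slightly alter background release. These contributions are shared between the groups and accounted for by the matched controls. The total-lysis wells correct for differences in cell number and would also expose appreciable inhibition of the enzyme by residual drug.

Given the stated assumption, release should be clearly lower with inhibitor plus palmitate than with solvent plus palmitate, though probably still above the palmitate-free baseline. Each group should be expressed as a percentage of its own total lysis, with its matching palmitate-free value subtracted. The practical is reasonable as planned.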